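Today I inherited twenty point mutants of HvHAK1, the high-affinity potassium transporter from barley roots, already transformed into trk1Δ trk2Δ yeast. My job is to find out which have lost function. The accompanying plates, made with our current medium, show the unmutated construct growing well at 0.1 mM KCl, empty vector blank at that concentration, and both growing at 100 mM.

Most people would simply spot the mutants on 0.1 mM KCl. Would that mislead me? It would for a poor uptake route such as hERG, which helps only near the host's own growth threshold, around 5–10 mM, and not in every lab's hands. But I have a high-affinity transporter, and my controls already separate at 0.1 mM, so failure to grow there is informative. I will use that concentration, with washed cells and a matching 100 mM plate for health. Both controls go on every plate so I can check that the separation holds.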